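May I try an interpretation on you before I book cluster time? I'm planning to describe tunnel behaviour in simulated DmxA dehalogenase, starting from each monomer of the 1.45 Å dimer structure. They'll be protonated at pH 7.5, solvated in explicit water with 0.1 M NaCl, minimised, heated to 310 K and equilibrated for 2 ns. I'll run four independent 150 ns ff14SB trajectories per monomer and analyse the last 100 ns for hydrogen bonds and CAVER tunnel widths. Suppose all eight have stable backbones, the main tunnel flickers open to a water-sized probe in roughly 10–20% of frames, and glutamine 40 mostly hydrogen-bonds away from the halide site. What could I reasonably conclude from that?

Your final numbers begin as crystal coordinates, so start with what those carry in. At 1.45 Å the side chains should be well placed, although glutamine's amide oxygen and nitrogen can be swapped. A wrong assignment would bias its hydrogen bonds, but the amide can usually rotate within runs of this length, and inspecting its neighbours beforehand makes this a small risk.

Splitting the dimer leaves the partner behind. That would change your answer if the partner covered the tunnel mouth or restrained the helices lining it, which you can check in the structure. Each dehalogenase subunit contains its own active site and tunnels, so I would expect a modest effect otherwise.

The dynamics then leave out slow motions. All eight runs start from nearly the same conformation, so their agreement cannot exclude a state that takes microseconds to reach. To overturn your description, however, that state would have to be both heavily populated and substantially different, and nothing here suggests one. Water-sized gating mostly involves side chains and small backbone movements on picosecond to nanosecond timescales. You discard 50 ns per run and retain 800 ns in total, and repeated flickering would show that this motion is being sampled. Check that glutamine 40 also changes partners or settles similarly across runs. Finally, CAVER reduces each frame to geometry, so its percentage depends on probe radius and does not measure substrate passage.

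You could reasonably conclude that, in the simulated substrate-free monomer at 310 K, the main tunnel is mostly narrow but opens transiently, and glutamine 40 usually points away from a halide-stabilising position. Report the 10–20% with its probe radius and sampling timescale. The glutamine may still turn inward when substrate or halide binds, which would need simulations with ligand present. For the description you want, I would book the time.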